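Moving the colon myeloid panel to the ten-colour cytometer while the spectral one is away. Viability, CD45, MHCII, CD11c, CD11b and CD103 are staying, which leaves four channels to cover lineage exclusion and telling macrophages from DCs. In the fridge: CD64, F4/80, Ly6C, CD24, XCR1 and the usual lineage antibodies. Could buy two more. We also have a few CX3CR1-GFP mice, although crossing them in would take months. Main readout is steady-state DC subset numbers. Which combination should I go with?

I'd use the four channels for a lineage dump, CD64, CD26 and CD14, which means buying CD26 and CD14. The hard part in colon is separating CD103−CD11b+ DCs from macrophages, because some macrophages there lack CD64 and F4/80, express CD24 and inflate DC counts.

- For the dump, combine CD3, CD19, B220, Ly6C and NK1.1 (if your strain expresses it) in one colour. B cells matter most, as they're abundant and MHCII-high.
- Put CD64 on a bright fluorochrome such as PE or APC, because dim macrophages otherwise slip into the DC gate.
- CD26 marks conventional DCs across subsets, including the CD11b+ cells that stain unevenly for CD24.
- CD14 picks up the CD64-negative macrophages. Keep it out of the dump, since some colonic DCs express it too.

Gate live CD45+ singlets, then lineage-negative MHCII+ cells. Take the CD64-negative, CD11c-high cells and split them by CD103 and CD11b. Expect the double-positive subset to be much smaller than in small intestine. Within CD103−CD11b+, plot CD14 against CD26, counting both CD26+ populations as DCs and CD14+CD26− cells as macrophages. The lineage of the CD14+ subsets isn't fully settled, so record each separately. Use Fc block and fluorescence-minus-one controls for CD64, CD14 and CD26, and keep key markers away from the FITC channel, where macrophages autofluoresce.

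There are good alternatives if your needs differ.

- If you need to start now, use CD24 in place of CD26, but don't require every DC to be CD24-high, and report the CD103−CD11b+ gate as mononuclear phagocytes.
- If CD64 separates poorly, add F4/80 in the same colour.
- If you need to confirm cDC1s, swap CD14 for XCR1 and rely on CD26, though CD103+CD11b− is a reasonable stand-in at steady state.
- If you move on to colitis, give Ly6C its own channel to follow incoming monocytes, and revalidate the gates.

I wouldn't cross in CX3CR1-GFP, because CD11b+ DCs express intermediate levels, the CD64-negative macrophages lack it and you'd still need CD64. Add counting beads and report cells per colon, sampling matching regions. Also keep each comparison on one instrument, so that the change of panel doesn't look like a change in DC numbers.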